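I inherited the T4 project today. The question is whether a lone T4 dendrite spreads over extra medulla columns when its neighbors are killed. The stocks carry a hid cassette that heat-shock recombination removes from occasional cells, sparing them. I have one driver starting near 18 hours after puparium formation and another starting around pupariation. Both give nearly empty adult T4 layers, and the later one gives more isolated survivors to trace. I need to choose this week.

The extra survivors tempt me, but what will they be touching between 36 and 72 hours, when their dendrites grow? Hid accumulation, death and cleanup can take days. With the later driver, I should assume that about half the neighboring membrane signal is still there as growth finishes. My adult slides cannot reveal that difference.

So I will coexpress membrane GFP and collect both genotypes, with controls lacking hid, at 36, 54 and 72 hours and in adulthood. Each brain gets a ratio R of mean GFP to mean neuropil stain, at a consistent location and depth. Loss is 1 − mean R(ablated) / mean R(control), age for age. My guess of half is rough, and this will replace it.

I will take the driver that empties the layer most during growth, provided the layers and inputs look right, even if it costs me survivors. The heat shock must fall after the cells emerge and before that driver activates.

I will still trace survivors from both. Larger arbors with earlier removal would suggest that lingering neighbors restrained growth.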